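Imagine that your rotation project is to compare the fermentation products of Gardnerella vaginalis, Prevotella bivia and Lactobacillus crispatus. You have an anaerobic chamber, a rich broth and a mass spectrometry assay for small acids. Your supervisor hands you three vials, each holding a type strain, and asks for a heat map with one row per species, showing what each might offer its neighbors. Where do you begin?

You begin by asking whether each vial deserves the species name on its row. Your Gardnerella is ATCC 14018, and its formate square would be blank. Yet UPII 315-A, from the same species, secretes formate, and so do related Gardnerella. An Eggerthella-like neighbor consumes that formate, so one blank square hides a feeding relationship.

Look inside the type strain's pyruvate formate-lyase gene and you find a stop codon that comes too soon. That probably explains the loss, although it has not been proved. Would a table of genes by species warn you? It might not, because a single isolate can earn the whole species a check mark.

So write down the enzymes for every column of your heat map. Align their genes across the species, and read your strain's copies from end to end for stops, frameshifts and missing pieces. Then grow triplicates anaerobically for two days, measure the acids and subtract the broth background. For Gardnerella, do this with UPII 315-A. Only when two strains pass equally should you care which is the type.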